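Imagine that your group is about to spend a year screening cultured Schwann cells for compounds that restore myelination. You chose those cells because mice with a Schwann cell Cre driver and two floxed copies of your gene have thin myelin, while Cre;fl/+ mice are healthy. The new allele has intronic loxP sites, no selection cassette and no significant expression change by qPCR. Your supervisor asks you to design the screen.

First ask whether you have the right cell. Such an allele can produce almost no protein even without Cre, because intronic insertions can disrupt expression in ways that qPCR misses. The fault might then lie in neurons, and your mouse comparison would look exactly the same. So measure protein and myelin thickness in Cre-negative fl/fl nerves, beside age-matched mutants and controls. If both are normal, proceed. If myelin is somewhat thin, only the additional thinning reflects local deletion. If it is equally thin, seek Schwann cell-specific rescue before you screen.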